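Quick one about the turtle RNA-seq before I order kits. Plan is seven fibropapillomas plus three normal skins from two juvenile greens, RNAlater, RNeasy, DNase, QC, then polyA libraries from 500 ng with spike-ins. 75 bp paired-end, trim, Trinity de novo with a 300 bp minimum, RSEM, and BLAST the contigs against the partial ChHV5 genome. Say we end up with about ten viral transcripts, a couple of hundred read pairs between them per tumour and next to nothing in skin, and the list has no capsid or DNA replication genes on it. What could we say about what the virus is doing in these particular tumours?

What I'd be counting is polyadenylated viral RNA, averaged over a biopsy and abundant enough to assemble. Assuming roughly 30 million pairs per library, 200 is about seven per million. Could I get that without any viral transcription? Residual viral DNA should be scarce after DNase and polyA selection, and would give scattered reads. The same ten transcripts recurring in tumours but not skin look real, provided they match ChHV5 better than turtle sequences.

Next I wonder whether replication could be hidden. The 300 bp minimum drops thinly covered transcripts, and a partial reference misses whatever it lacks. But the available ChHV5 sequence includes polymerase and capsid genes, and herpesvirus lytic messages are polyadenylated and abundant. If roughly a tenth of a productive cell's mRNA were viral, just one such cell in a thousand would yield about 3,000 pairs, with structural genes prominent. Widespread replication would be hard to miss. Mapping reads directly to the viral genome would cheaply recover anything Trinity dropped.

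That leaves rare productive cells. A small epidermal focus could fall below detection or outside the biopsy, which matters for shedding but hardly changes my description of the bulk tissue.

I'd say ChHV5 is present and transcribing at a low, restricted level, consistent with predominantly latent infection, with no sign of substantial lytic replication in these tumours when sampled. That wouldn't establish that they never shed virus, or whether the virus drives their growth. For that conclusion, I'd go ahead and order the kits.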